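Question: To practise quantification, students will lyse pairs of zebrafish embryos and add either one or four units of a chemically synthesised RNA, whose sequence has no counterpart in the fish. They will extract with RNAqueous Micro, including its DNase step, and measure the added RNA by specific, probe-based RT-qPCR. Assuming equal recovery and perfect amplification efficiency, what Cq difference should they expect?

Model answer: Comparing small signals after an unchecked cleanup invites the suspicion that leftovers will narrow the difference. That requires a leftover which the assay can detect.

For an embryo's own genes, genomic DNA can qualify. At this input RNAqueous Micro leaves DNA, for unknown reasons, and some endures a second digest. RNeasy Plus Micro's column alone is cleaner, leaving traces that show up in a multicopy repeat assay without reverse transcription, but not in an ordinary gene assay.

Here, however, the genome lacks the target, and chemical synthesis introduces no DNA template. Residual embryo DNA has nothing to contribute. The students need no extra DNA removal, only the kit's small-RNA option if their RNA is under 200 nucleotides, and should expect the four-unit samples to cross the threshold two cycles earlier.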